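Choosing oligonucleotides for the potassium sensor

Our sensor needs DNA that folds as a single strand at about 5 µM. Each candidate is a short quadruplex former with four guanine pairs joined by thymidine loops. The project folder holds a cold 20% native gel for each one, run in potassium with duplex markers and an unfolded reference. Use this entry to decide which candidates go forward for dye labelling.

1. Keep slow candidates in contention. Loop topology alone can put a two-tetrad monomer just behind unfolded DNA, among the multimers, so selecting only fast bands can discard usable strands. Few slow monomers are firmly characterised, so test each candidate.

2. Anneal in potassium and refrigerate for about two weeks, because strands associate slowly.

3. Record imino proton NMR spectra. Two-tetrad monomers show eight peaks, several above 12.0 ppm, while multimers resonate mostly below 11.7 ppm. Positions matter because symmetric dimers also show eight.

4. Transfer into D2O. These monomers lose their imino signals immediately, whereas buried multimer tetrads keep some overnight.

5. Dilute DNA and potassium tenfold in separate samples. Both changes disfavour association, so monomer peaks gain relative intensity.

6. Heat and cool near 5 µM at 0.2°C per minute, monitoring 295 nm. Hysteresis points to multimers, and its absence supports a monomer without proving it.

7. Select for the working concentration, recording your evidence. The dimer-to-monomer ratio is proportional to free monomer concentration, so dimers in an NMR tube may be negligible in the sensor.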